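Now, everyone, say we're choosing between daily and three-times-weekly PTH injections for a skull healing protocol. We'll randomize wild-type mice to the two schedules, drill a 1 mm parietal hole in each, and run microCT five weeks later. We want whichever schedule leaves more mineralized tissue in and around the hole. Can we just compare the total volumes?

Yes, we can. You would need to trace outer, edge and dural bone separately if you were judging a gene's role with a Cre driver that missed one of the major sites. There, a negative scan can conceal a real local loss. But look at our question. We are asking how much mineralized tissue there is overall, and making no claim about which cells produced it. MicroCT measures that directly. So use the same region and threshold throughout, compare the group means, and choose your schedule on that result.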